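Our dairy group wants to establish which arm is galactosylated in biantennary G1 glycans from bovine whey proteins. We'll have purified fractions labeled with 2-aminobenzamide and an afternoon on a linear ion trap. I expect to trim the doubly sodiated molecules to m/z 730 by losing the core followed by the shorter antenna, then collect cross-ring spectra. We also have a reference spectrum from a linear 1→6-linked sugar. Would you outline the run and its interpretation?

The customary reading treats a leading 60 Da loss as 1→6 and a leading 90 Da loss as 1→3, but with your sequence it would misidentify 6-G1. Removing that isomer's 3-arm last roughly doubles its 90 Da loss relative to its 60 Da loss. Your linear reference represents a residue that was never branched, so comparison with it could also make a pure whey fraction appear to contain both isomers.

Organize the afternoon around two spectra per fraction.

Begin by bringing each fraction to 50 µM in 50:50 water/methanol containing 50 µM NaCl. Introduce it by nanospray, with helium as the collision gas. Set the isolation width to 1 u, activation Q to 0.25, activation time to 30 ms and normalized collision energy to 30–40%.

For the first spectrum, follow your proposed sequence to m/z 730, the C-type fragment ending in the branching mannose. Activate it and tabulate m/z 670, 640 and 610, which correspond to losing 60, 90 and 120 Da. The proper 1→6 reference here is 4 : 6±1 : 1±0.5.

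For the second, go back to the doubly sodiated precursor, shed the shorter antenna first, and finish with the core. Tabulate the same peaks. This time the 1→6 reference is 5 : 3.5±1 : 1±0.5, the same as for a never-branched residue.

Report galactose on the 6-arm wherever a fraction moves from the first pattern to the second. Report it on the 3-arm wherever m/z 640 stands at least five times as high as both 670 and 610 in both spectra. If a scarce fraction permits just one route, use that route's reference and the same fivefold requirement.

Leave any fraction that fails these criteria unassigned, and inspect it for equal-mass fragments entering the isolation window. Bring 6-G1 and 3-G1 standards along so that you can calibrate both routes before listing any such fraction as a mixture.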